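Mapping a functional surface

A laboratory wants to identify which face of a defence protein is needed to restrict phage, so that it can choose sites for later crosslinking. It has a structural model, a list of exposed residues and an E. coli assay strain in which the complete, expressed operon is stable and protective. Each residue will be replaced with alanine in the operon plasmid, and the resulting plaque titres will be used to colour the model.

The usual practice is to recover each construct in a general cloning strain, but this can put false sites on the map. A host that tolerates the active operon poorly may yield only inactivated copies. Their lost protection is then attributed to whichever residue was edited, and the crosslinking targets the wrong surface.

The assemblies should therefore go directly into the assay strain, even if it transforms less efficiently. Each substitution is first verified in a single-gene plasmid. The amplified gene is then joined to two overlapping, gel-purified fragments covering the remainder of the operon plasmid. Several transformants are sequenced across the whole plasmid and stored in the same host.

Only intact clones contribute to the map. Fold protection equals the titre on empty vector divided by the titre on the variant, measured in at least three biological replicates beside wild-type and gene-deletion controls.

How widely host intolerance occurs is unknown, and its mechanism is unproven. A candidate host can be checked by transforming a wild-type assembly and scoring clones for integrity and activity.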